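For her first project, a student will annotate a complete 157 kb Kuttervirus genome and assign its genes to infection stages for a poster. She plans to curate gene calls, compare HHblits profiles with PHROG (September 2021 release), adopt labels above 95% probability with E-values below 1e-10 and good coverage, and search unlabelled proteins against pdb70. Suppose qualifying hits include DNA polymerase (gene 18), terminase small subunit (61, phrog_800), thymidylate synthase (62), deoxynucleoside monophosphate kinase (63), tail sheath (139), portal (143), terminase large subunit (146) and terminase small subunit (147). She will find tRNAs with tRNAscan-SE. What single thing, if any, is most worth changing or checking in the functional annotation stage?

Her thresholds are strict enough that chance matches are unlikely, and requiring good coverage guards against naming a whole protein after one shared domain. The age of the PHROG release will leave some genes unlabelled, but that is tolerable for a poster. What those thresholds cannot tell her is whether the name attached to a matching family is correct.

That matters because your list contains two terminase small subunits, where a phage like this would normally have one. Gene 147 lies beside the large subunit and near the portal and sheath genes, just where it belongs. Gene 61 is far from that module, next to thymidylate synthase and a deoxynucleoside monophosphate kinase. A duplicated or displaced packaging gene is possible, but a wrongly or too broadly named family is the simpler explanation. Gene 61 could be an excellent match to phrog_800 and still have nothing to do with packaging.

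Its neighbours suggest nucleotide metabolism or DNA modification. As I recall, these phages carry hypermodified thymidine, which would fit, although that specific role is only a guess. Her workflow would not catch the error, because only unlabelled proteins go on to pdb70. It would also carry through to the poster, where gene 61 would appear as a late packaging gene inside a cluster that probably acts earlier, during DNA replication.

The label on gene 61 is probably wrong, and it is the one thing I would check. Have her run it through the pdb70 search despite its qualifying hit, with gene 147 alongside for comparison, and read the results in light of the neighbouring genes. Unless that independently supports a terminase, she should keep the small subunit label for 147 alone and give 61 whatever function the search supports, or call it a hypothetical protein with its stage unassigned.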